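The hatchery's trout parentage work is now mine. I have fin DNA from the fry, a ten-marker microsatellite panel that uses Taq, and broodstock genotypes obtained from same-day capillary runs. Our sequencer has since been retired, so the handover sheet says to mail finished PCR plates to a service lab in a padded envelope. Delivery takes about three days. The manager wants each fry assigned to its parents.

The envelope worries me, because those reactions will still contain working polymerase. Taq can follow its normal A overhang with one more base, and three warm days could convert most of an allele at a sensitive marker. I might then exclude true parents on perfectly clean peaks. A cold pack would only slow this down.

I will therefore bring every well to about 3 mM EDTA the moment cycling ends, to bind the magnesium. Adding 1 µL of 33 mM stock to 10 µL does that. I won't add Taq or lengthen the final extension beyond what clears the untailed peak, since both encourage the second addition.

I don't know whether our panel is sensitive, as that depends on primers and mix. I will ask the service lab to amplify a few broodstock DNAs with our reagents, size them immediately, and rerun portions kept for three days at room temperature with and without EDTA. Taking N from the immediate run, I will compare the height fraction H(N+1)/[H(N) + H(N+1)]. If it stays flat with EDTA, I can mail the fry plates.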